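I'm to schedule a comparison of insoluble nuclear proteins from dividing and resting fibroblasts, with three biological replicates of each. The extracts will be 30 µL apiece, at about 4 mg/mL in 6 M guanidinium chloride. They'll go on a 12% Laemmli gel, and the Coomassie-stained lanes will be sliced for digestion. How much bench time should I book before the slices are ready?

The timetable depends on one thing: the solvent that holds my samples clashes with the method that separates them. Such a clash can look worse than it is. If the material of interest moves off early and the resulting solid stays put, the solid can be cleared away afterwards.

Here guanidinium will precipitate dodecyl sulfate, but enough coated protein probably gets into the gel ahead of the blockage. If I assumed the lanes would be unreadable, I'd book a cleanup session for six extracts that are unlikely to need it.

At about 3 M guanidinium, these extracts can give resolved lanes directly, so I'll book one day for running and staining, with destaining overnight. Each gets 30 µL of water, then 15 µL of 5× Laemmli buffer, and is boiled and loaded promptly at matched protein amounts. I need to stay by the tank while it runs at 80 V, until the wells hold precipitate and the dye is inside the stacking gel. Then I'll switch off, flush the wells, replace the running buffer in the gel compartment and finish normally.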